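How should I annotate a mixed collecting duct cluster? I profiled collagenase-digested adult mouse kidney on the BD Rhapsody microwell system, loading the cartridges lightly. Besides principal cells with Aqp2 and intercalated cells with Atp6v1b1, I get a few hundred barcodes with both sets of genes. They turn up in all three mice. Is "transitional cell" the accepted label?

Hold off on the label. Principal and intercalated cells are joined in the duct wall, and an undigested pair settles into a microwell as one object. Light loading only limits separate cells landing together. With attached neighbors, estimated epithelial doublet rates can approach 30%, and the same digestion can repeat the artifact in every mouse.

Within each sample, compute each parent's mean normalized profile and average the two. Suspect doublets if your cluster correlates with that mixture at 0.99 or above, and better than with either parent alone. Then look for three more signs: UMI and gene counts above both parents, no markers of its own, and concentrated DoubletFinder calls (20% expected rate, pN = 0.25, pK swept per sample). Score cell cycle beforehand so that you keep proliferating cells.

If all four signs hold, remove the cluster and report it as putative doublets. Ordinary counts or unique markers are reasons to retain it. The thresholds are rules of thumb and real transitional cells may exist, so stain sections for both proteins within one cell boundary before claiming them.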